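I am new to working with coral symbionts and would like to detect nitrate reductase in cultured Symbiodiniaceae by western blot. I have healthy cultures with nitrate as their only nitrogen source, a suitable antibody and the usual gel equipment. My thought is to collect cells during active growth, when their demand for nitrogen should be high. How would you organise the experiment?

Build it around starvation followed by resupply. Despite their demand, cells accustomed to plentiful nitrate often give faint or missing bands, so their lanes cannot tell you that the assay failed or that nitrate goes unused.

Set aside a sample of your present cells. Put three or more exponential cultures through four nitrogen-free days and sample again. Then give one portion of each 500 μM nitrate, another 500 μM ammonium, and a third nothing. Keep them near 150 μmol photons/m²/s, and collect and promptly extract them after three and six hours. Both darkness and stray ammonium weaken the response to nitrate.

Load purified plant nitrate reductase to show that detection works. After background subtraction, express the band near 110 kDa relative to cytochrome f near 32 kDa, and check its identity by peptide competition. You should see it strengthen in the nitrate portions.

Few strains have been examined, so adjust the schedule until a low baseline reliably gives way to a clear band. That band measures protein, which may include inactive enzyme.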